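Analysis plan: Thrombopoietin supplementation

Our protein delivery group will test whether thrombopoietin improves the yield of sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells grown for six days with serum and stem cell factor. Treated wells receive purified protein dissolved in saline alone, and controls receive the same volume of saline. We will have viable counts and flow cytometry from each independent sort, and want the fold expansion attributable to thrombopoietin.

Final counts arise from the cells' response to everything added, including the vehicle. When a protein arrives on phospholipid/apoA-I nanodisks, the carrier itself can raise total and LSK numbers without detectable β-catenin stabilization, so empty-disk wells are needed. Here the protein is in saline alone, and the saline wells already match its vehicle.

We will therefore use the ordinary comparison. We will multiply viable counts by the LSK fraction of viable cells, divide treated by control for both total and LSK numbers, and run paired comparisons across sorts.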